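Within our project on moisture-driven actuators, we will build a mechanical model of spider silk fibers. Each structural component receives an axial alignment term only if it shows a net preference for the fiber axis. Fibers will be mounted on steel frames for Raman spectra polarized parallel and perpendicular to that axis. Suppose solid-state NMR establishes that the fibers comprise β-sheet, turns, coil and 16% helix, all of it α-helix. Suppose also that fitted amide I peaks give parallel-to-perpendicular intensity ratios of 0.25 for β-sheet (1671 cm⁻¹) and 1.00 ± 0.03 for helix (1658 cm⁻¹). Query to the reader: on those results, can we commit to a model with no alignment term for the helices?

A ratio of unity is informative only if aligned helices would have produced something different. In an α-helix the carbonyls lie roughly along the helix axis, so axial alignment should make amide I substantially stronger in parallel polarization. The inference would be unsafe for the extended threefold helices often proposed for silk, whose carbonyl geometry differs, but the stipulated NMR result excludes them.

Polarization scrambling or poorly aligned fibers on the frames could also flatten a real difference. However, the β-sheet ratio of 0.25 shows that the same measurement preserves a fourfold anisotropy, in the direction expected for axial strands with transverse carbonyls. An instrumental bias would have to cancel the helix anisotropy almost exactly, and nothing stated suggests that coincidence.

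The most serious objection is overlap, since coil and turns can contribute near 1658 cm⁻¹. Yet 16% helix is a substantial population. Even if isotropic material supplied two thirds of the fitted peak, the uncertainty on the helix ratio would widen only to about 0.1, whereas well-aligned helices should give a ratio of two or more. Overlap could conceal a slight preference, but hardly a pronounced one.

Finally, unity does not prove a random distribution. Helices tilted near the magic angle, or balanced axial and transverse populations, could give much the same result. Those arrangements nevertheless have no net axial preference, which is the criterion the model uses. Omitting the alignment term also leaves the helices free to contribute stiffness and swelling.

Yes, commit to a model with no axial alignment term for the helices, while retaining one for the β-sheets. On the stated results, I am confident that this is the correct application of your rule.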